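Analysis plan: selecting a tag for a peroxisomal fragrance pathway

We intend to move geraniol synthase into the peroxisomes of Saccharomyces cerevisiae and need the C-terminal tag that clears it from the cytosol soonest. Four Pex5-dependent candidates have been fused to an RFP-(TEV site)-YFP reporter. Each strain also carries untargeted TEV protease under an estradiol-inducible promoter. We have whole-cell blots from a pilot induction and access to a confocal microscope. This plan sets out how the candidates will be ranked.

The primary outcome will be the location of RFP. A cut made before import separates RFP from the tag and leaves it in the cytosol, while a later cut leaves it in the peroxisome.

The pilot blots will not enter the ranking. Converting cleaved fraction to import speed assumes that imported reporter is safe, but peroxisomes admit folded complexes, and the protease probably travels in on the reporter and cuts it there. Tags that differ about tenfold in import before cleavage can thus look identical. Neither lysis controls nor import-deficient strains exclude this.

1. We will keep reporter expression constant and vary estradiol to span about a hundredfold in protease expression, adding a strain with no protease.
2. We will collect confocal images, requiring punctate YFP in all conditions and punctate RFP without protease. These checks establish targeting but not its speed.
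3. We will select one protease level for all four tags at which RFP is measurable in both puncta and cytosol.
4. We will outline peroxisomes from YFP, subtract background, and divide mean peroxisomal RFP by mean cytosolic RFP to obtain B.
5. We will calculate the fraction imported before cleavage as f = Bv/(Bv + 1 − v), taking the peroxisomal share of cell volume, v, as 0.0085 from the literature. The highest f wins.

Values will be reported as approximate, since peroxisomes lie near the resolution limit and v changes with growth conditions.

Because protease entry is inferred and has not been shown directly, we will verify the order independently. Each tag will go on VioE, with VioA and VioB cytosolic, and prodeoxyviolacein will be measured against a matched pex5Δ strain at several expression levels. Lower pigment means better sequestration. Finally, we will confirm the winner on geraniol synthase itself, because the residues preceding the signal affect import.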